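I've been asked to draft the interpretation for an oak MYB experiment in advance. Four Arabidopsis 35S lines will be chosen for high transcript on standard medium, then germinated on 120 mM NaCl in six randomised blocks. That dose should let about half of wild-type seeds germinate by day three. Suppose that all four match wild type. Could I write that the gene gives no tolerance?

An overly harsh dose could flatten every difference, but half germination leaves room for improvement. My difficulty is that the intervention would be verified only outside the test. A null result says little if the test conditions can undo the intervention, as they can when stressed cells change their production or disposal of RNA.

Salt might deplete the oak message in all four lines, since they share a construct. I'd then be dismissing a gene that was barely expressed when needed. This is possible, though its frequency is unknown.

High 35S expression on standard medium therefore won't support that sentence. Before choosing lines, I'll measure transcript at 48–72 hours with and without 120 mM NaCl, using three independent pools each and salt-stable references. If it drops across independent lines, I'll call a negative result inconclusive. I'll select the lines that express most on salt, and write "no benefit in this assay" only if their transcript persists.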